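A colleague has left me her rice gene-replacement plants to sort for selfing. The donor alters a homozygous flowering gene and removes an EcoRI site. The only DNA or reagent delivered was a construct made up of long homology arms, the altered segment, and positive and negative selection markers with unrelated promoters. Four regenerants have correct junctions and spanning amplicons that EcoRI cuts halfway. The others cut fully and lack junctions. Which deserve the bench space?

No nuclease was delivered, so EcoRI is simply reading the genotype. Favoring fully resistant plants makes sense after induced breaks, when losing both sites suggests strong cutting and a donor sharing the target's promoter can fake the junction. Neither condition holds here. Replacement without a break is rare and should affect one allele, making half digestion exactly what I want.

I will self the four, genotype about twelve offspring each for replacement homozygotes, and confirm the location and both ends by the usual blots and long-range PCR.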